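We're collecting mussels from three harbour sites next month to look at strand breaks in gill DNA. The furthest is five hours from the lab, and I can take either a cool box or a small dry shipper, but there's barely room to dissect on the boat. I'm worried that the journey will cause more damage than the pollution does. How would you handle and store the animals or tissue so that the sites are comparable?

I would take the dry shipper and dissect on the quay, so that journey time stops mattering.

1. Collect 10 to 15 similarly sized mussels per site at the same tidal stage, cutting the byssal threads.
2. Keep them shaded, cool and damp, with the same interval before dissection everywhere, ideally under an hour.
3. Blot the gills and freeze duplicate pieces in cryovials in the fully charged shipper.
4. Store at minus 80 °C, thaw directly in lysis buffer, and mix sites within extraction batches.

If shore dissection is impossible, or you need fresh cells for comet assays, transport them live at 4 to 8 °C under seawater-dampened towels, neither submerged nor touching ice. Hold every site's animals equally long. Beforehand, compare fresh, frozen and five-hour-held local samples to measure handling damage.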